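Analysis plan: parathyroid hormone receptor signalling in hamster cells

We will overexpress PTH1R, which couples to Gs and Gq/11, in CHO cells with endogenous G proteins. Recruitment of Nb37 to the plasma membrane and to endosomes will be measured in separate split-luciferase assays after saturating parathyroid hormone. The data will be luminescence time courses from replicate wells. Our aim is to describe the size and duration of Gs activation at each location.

Light is produced when sensor recruitment brings two luciferase fragments together, and the light alone does not identify the G protein responsible. In HEK293 cells overexpressing certain receptors that couple to both Gs and Gq/11, Nb37 also reports a Gq/11-dependent signal. We will treat this as a risk in CHO cells and test for it, since it would inflate our Gs measurements.

For each compartment, paired wells will receive 1 µM YM-254890 or 0.1% DMSO for 30 minutes at 37 °C, with treatment maintained throughout recording. A known Gq/11 response will verify inhibition.

We will read every 30 seconds for a 5-minute baseline and 30 minutes after hormone. Each well will be normalised to its baseline, and the vehicle response will be subtracted. Endosome traces will exclude the first 60 seconds after hormone to limit plasma membrane bleed-through.

Where the full paired traces match, we will omit the inhibitor for that condition. Where they differ, we will report both, note that inhibition also removes any real Gq/11 influence on Gs, and calculate size and duration from the inhibitor trace.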